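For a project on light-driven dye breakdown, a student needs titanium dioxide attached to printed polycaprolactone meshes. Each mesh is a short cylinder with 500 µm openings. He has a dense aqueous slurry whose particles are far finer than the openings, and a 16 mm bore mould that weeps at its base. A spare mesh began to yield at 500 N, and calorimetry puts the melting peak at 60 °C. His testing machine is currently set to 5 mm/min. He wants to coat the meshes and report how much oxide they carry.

Question 1. How should he press the slurry in, and which setting deserves most attention?

Speed deserves most attention, and he should raise it to about 150 mm/min. After weighing a dry mesh and covering it with slurry in the mould, he drives the plunger at that constant rate to a force below yield, then stops. A target of 400 N over the 201 mm² bore gives about 2 MPa. He tests for overshoot with a spare and, if necessary, sets the cut-off lower while preserving the rate. At 5 mm/min he would also see 400 N and escaping water, yet should expect little oxide inside. A 5 mm stroke would last a minute instead of two seconds, probably long enough for the slurry to thicken outside the mesh, however generous its openings.

Question 2. How does he turn the filled mesh into a coated one?

He keeps the compacted powder around it so that the softening strands hold their shape. He then heats it a little above its melting peak, trying perhaps 65 °C, to embed the particles. He must find the duration on spares, since excessive heating narrows the openings. Once the mesh is cool, he sonicates it in water for 30 minutes, keeping the bath cool, and dries it to constant weight.

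Question 3. How does he measure the coating and know that his settings suit it?

The oxide fraction is the added mass divided by the finished mass. Thickness is estimated as (original opening width − final opening width)/2. A cross-section reveals whether the interior is coated, and thresholded electron micrographs give the area covered. The advice to use 100–200 mm/min rests on limited observations with PLA and calcium carbonate, so it is only his starting point. He should try, for example, 5, 50, 100 and 200 mm/min with one force and one heating schedule, then adopt a rate beyond which uptake stops rising. Sparse coating should send him back to speed before he alters the load or the recipe.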